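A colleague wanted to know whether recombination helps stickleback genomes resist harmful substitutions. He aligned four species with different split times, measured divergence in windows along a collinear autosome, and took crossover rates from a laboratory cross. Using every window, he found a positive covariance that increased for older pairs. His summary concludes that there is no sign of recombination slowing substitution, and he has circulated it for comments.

Rerun the calculation on the central half of the autosome before accepting that conclusion. It is tempting to assume this would only flatten the trend, but it can send it the other way. Where chromosome ends combine frequent crossovers with faster substitution, perhaps through GC-biased gene conversion, they can dominate the covariance and bury the very signal he is seeking.

He should confirm from positional plots that the ends really do pull away in older pairs. He should then put central and full-length covariances on one graph against split time, trying several trimming widths and resampling shared blocks for error bars. Half of each slope estimates how substitution rate covaries with recombination.

Central values that grow more negative with age would overturn his summary for that region. They would fit more effective purifying selection at high recombination, though gene density, base composition and mutation rate remain possible explanations. The revision should present both analyses. Results elsewhere have varied, so whether sticklebacks show this at all needs checking autosome by autosome.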